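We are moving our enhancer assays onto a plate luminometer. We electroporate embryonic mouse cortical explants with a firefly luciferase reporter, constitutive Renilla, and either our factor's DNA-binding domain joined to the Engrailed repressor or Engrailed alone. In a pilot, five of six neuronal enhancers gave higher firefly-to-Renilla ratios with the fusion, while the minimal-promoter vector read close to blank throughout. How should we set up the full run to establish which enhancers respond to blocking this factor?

Build the run around an enhancer from an unrelated cell type. A repressor fusion can raise reporters broadly, perhaps through nonspecific activation or increased differentiation, and changing the instrument does not prevent that. Engrailed alone does not remove the rise, Renilla need not track it, and a vector reading near blank cannot measure it.

1. Choose a reference enhancer, preferably several, from another cell type in the explant. Your factor must not specifically control the enhancer or that cell type. Use the same firefly backbone and confirm a signal well above blank at harvest.
2. Keep the minimal-promoter vector to measure leakiness. Add one reporter known to rise and one known to fall when the factor is blocked.
3. Run every reporter with each effector, always including Renilla. Use about four biological replicates in each of two independent experiments.
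4. For each reporter, calculate F as the mean firefly-to-Renilla ratio with the fusion divided by the mean with Engrailed alone.
5. Calculate S = F(candidate) / F(reference). Call a specific increase only if the candidate rises significantly and S clearly exceeds 1 in both experiments. You can fit a reporter-by-effector interaction to the log ratios and require the multiplicity-adjusted interval for S to lie above 1.
6. Check that the known reporters move in opposite directions, and inspect the raw readings for saturation or unstable, near-blank denominators.
7. To confirm which cells use a hit, test a fluorescent version for overlap with a second-color cell-type reporter. Overlap alone does not establish specific induction.

Background can be around two- to fourfold in cell-counting assays, but the evidence is narrow, so let your references set the figure for luciferase. Report candidates that match them as indistinguishable from background, whatever their p-values. Modest real responses may hide there, and exceeding the references does not prove direct regulation.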